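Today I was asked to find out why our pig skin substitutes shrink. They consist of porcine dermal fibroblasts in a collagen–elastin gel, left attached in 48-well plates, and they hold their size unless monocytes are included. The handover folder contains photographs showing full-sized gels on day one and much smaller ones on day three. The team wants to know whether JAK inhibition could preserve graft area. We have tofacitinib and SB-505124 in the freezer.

Above all, I must keep one set of gels drug-free for the first day and only then give tofacitinib. In fibroblast–monocyte collagen gels, a starting dose can leave contraction untouched while a dose at 24 h largely prevents it. The TGF-β receptor inhibitor SB-505124 has the opposite timing. Treating everything at setup could make me reject a useful drug.

That schedule has a narrow evidence base, and my cells and matrix may differ. I will first image untreated gels to locate the onset, then stagger additions across the lag if it is far from 48 h. Otherwise, my plan is as follows.

1. I will cast 250 µL gels without drug, each holding about 200,000 fibroblasts and one million monocytes. After 1 h at 37°C, I will add 750 µL of medium, leave them attached and start the clock.
2. Each pig will supply triplicates for vehicle, early, delayed and twice-dosed groups. Fibroblasts alone will be my noncontracting control, and 5 µM SB-505124 at 0 h my inhibition control.
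3. At 0 h, the early and twice-dosed groups get 10 µL of 100 µM tofacitinib, making about 1 µM with the gel counted. The rest get matched vehicle.
4. At 24 h, I will verify that vehicle gels are still full-sized, then treat the delayed and twice-dosed groups and give the others vehicle. The medium stays, along with whatever the cells have secreted.
5. I will scan daily and calculate 100 × (uncontracted area − final area) / uncontracted area at 72 h. Delayed versus vehicle, using means paired by pig, is the deciding comparison.

Nobody has established why early dosing fails. If two doses work, I will suspect fading activity. If only delayed dosing works, I will suspect early exposure itself. Before believing any negative, I need to see phospho-STAT3 suppressed in parallel gels. A pathway reporter alone would not tell me whether contraction requires that pathway.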